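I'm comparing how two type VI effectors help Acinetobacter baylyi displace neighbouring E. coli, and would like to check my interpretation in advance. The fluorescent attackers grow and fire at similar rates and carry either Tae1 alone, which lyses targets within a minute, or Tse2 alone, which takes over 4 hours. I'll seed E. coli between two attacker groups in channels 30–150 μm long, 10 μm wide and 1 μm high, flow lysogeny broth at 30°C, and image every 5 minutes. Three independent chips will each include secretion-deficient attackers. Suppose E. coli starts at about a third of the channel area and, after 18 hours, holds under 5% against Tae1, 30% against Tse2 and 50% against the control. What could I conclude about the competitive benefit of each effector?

The control shows what happens without secretion: E. coli expands from about 33% to 50% of the channel. Against that baseline, Tse2 denies it about 20 percentage points and Tae1 more than 45. Similar growth and firing rates point to the effectors as the source of the difference.

The main risk is reading area as survival. A Tae1 victim disappears within a minute, whereas a Tse2 victim remains for hours and still counts as E. coli. Much of the 30% could therefore be arrested or dead, enough to erase the apparent difference in killing. It would not change the displacement result, because an intact corpse still occupies space. In a monolayer, such cells can also absorb attacks and shield living targets, while rapid lysis continually exposes new ones.

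Tse2 might also simply need longer. Eighteen hours allows at most about four successive rounds of lysis at a front, so later clearance remains possible, particularly in short channels. That delay is itself a competitive cost, however, and does not undermine the comparison.

Both effectors would therefore confer a benefit, with Tae1 much better at taking territory over 18 hours: it nearly clears E. coli, while Tse2 roughly contains it. Attacker fluorescence should confirm that the vacated space is filled. The areas alone would not show that Tse2 intoxicates fewer cells or that corpse shielding causes the gap. Shielding would be supported if the movies showed a persistent, non-growing layer at the interface with dividing E. coli behind it.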